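Glance at certain yeast binding maps and you'd say a mutation had knocked a protein off DNA. But those maps divide cutting by a protein-linked enzyme by cutting from free enzyme, and the mutation has increased the latter. Any comparison can lose its signal because the control went up.

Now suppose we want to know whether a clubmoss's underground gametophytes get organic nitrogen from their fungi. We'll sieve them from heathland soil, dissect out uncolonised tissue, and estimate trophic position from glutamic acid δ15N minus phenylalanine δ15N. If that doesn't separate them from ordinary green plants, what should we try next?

Again we're leaning on a control, so ask whether it rose and swallowed the effect. Phenylalanine is our free enzyme. In the few fungus-fed flowering plants checked, it runs 11–20‰ above the fungus while glutamic acid hardly budges, so they look autotrophic. For clubmosses that's only a suspicion, but we could be wrongly ruling out the fungus.

The yeast remedy is a reference within the sample. Ours is already internal, so we must look outside. Collect several autotrophs per 2 × 2 m plot, plus fungal material, and compare each amino acid on its own. If the suspicion holds, both should clearly exceed the autotrophs' values, and phenylalanine should show the bigger step up from the fungus.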